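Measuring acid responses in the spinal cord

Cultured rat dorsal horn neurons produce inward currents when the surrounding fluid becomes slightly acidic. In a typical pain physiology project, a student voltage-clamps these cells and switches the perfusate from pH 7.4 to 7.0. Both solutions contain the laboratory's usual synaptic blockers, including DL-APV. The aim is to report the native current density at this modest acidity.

Dividing peak current by capacitance gives the native density only if the bath leaves the channels unaffected. DL-APV, also called DL-AP5, is commonly regarded as half-strength D-AP5. Its L-isomer, however, potentiates ASIC1a, an acid-sensing channel expressed by these neurons. Glutamate, aspartate, NMDA and AMPA do likewise. At the foot of the activation curve, a small gain in proton sensitivity can enlarge the current by half or more.

Prepare both solutions with 50 µM pure D-AP5 and 10 µM NBQX, then bring each within 0.02 units of its target pH. Do not treat CGS19755 as a selective alternative, since it also prevents glutamate from potentiating ASIC1a. Leave over a minute between acid applications, and verify that ASIC blockade removes the current.

The evidence is limited and comes from mouse neurons and transfected cells, so check the rat preparation by alternating D-AP5 and the racemate on the same cell. Do this at pH 7.0, because saturated peaks at pH 6.0 will look alike either way. Report the density obtained in D-AP5.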